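Timing the rupture of membrane bulges is meant to reveal how antibiotic-treated bacteria die. I read that perfusion can tear bulges away, after which they cease growing and persist. That is probably one reason why they outlast bulges on still agarose.

I also read about hydrogel microneedles fed by a liquid drug reservoir. Held by a loose weight, they can rise out of the skin and deliver nothing, so the drug seems unable to penetrate. Both readouts change when a connection breaks unnoticed.

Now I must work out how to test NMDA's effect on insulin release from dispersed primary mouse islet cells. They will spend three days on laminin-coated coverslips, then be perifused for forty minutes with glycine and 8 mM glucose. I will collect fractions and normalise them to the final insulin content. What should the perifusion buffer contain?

My method also depends on a connection surviving liquid and drag, and could fail just as quietly. The cells are my bulges or needles. If they departed late, the remaining insulin would be too low, and earlier fractional release would look too high.

The textbook choice, magnesium-free buffer, can rapidly detach established gut crypts despite containing calcium, probably by weakening integrins. Islet cells may share this weakness, but I need to check, and no clamp would supply a missing ion. I will begin with 1.2 mM magnesium in washes and perifusate. Mock runs at 0.6, 0.3 and 0.1 mM must match it for before-and-after cell counts and basal secretion before I use less.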